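An immunologist would naturally assume that a signal which barely kills cells contributes little to their death. Yet in HeLa cells, sensing double-stranded RNA in endosomes turns lethal once a second sensor halts protein synthesis and a short-lived protective protein runs out.

Organoid growers meet something similar. On a still plate, dilute gel gives the best blood vessel networks, and firmness seems to offer nothing. Put that gel around an organoid, transfer it and shake it, and the droplets break. Both simple tests leave out the circumstance that makes the factor count.

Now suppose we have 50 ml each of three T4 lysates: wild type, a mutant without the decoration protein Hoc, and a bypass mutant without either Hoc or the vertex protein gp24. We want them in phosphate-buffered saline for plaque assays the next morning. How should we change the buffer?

We have a part that seems expendable, and a choice of methods that could make new demands on it. Hoc hardly affects heat or pH tolerance, but those tests are our still plate, and pumping would be our shaker. The double mutant can indeed lose infectivity during hollow-fiber filtration, possibly because Hoc braces its altered head. Budget for wild-type recovery and you may run short.

So choose size exclusion for that strain. Run Sepharose 4B by gravity in your saline, splitting the lysate across runs, and keep the void peak. If you later need hollow fiber, first pilot a portion beside wild type, comparing titer times volume going in and coming out.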